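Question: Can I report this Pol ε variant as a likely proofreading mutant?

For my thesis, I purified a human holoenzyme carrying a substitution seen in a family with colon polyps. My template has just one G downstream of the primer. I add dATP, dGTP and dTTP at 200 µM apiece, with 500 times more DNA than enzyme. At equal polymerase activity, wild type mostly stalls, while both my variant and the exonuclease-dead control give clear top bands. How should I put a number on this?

Best answer: People normally compare 100 × full-length / (full-length + stalled), a score whose blind spot is template C. Deprived of dGTP, wild type tends to put A there and gets through about as well as exonuclease-dead enzyme. You are copying a G, though, with plenty of nucleotide and DNA, so go ahead and use that formula. Your variant's extra read-through does support a proofreading defect. Labs have had mixed results with these base effects, so check that the gap between your controls holds up in a repeat.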